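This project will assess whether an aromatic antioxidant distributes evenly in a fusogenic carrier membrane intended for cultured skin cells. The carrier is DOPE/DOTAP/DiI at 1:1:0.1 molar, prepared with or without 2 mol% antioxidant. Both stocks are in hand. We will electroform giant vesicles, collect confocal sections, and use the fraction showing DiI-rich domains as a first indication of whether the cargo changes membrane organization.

The primary analysis will use vesicles swollen at 3 ± 1 °C. Choosing a temperature from chain melting alone would probably leave nothing to score, because DiI at this level drives the carrier toward nonlamellar arrangements beginning around 20 °C. Surface cleaning and higher fields do not compensate for omitting the cooling.

Both formulations will swell for three hours in 150 mM sucrose on plasma-treated ITO. A common amplitude, above that used for DOPC, will be fixed in chilled pilot runs. Chamber temperature will be logged, and runs outside the range will be repeated.

Because the antioxidant's effect on phase behavior is unknown, we will also swell the loaded formulation at room temperature under otherwise identical conditions. Should both attempts fail, we will look for an isotropic phosphorus-31 NMR peak near 0 ppm, recognizing that its absence does not exclude bilayer connections.

The denominator will comprise unilamellar vesicles that have sedimented after 30 minutes in matched glucose at 20 °C. Bright patches and absent fluctuations will not be grounds for exclusion, since the unloaded carrier can show both.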